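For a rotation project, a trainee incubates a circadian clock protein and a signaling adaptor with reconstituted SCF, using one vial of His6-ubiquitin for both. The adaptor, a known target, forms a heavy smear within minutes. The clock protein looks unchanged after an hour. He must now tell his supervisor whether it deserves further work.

Retest with untagged ubiquitin before rejecting the clock protein.

**Why, when both shared a vial?** Ubiquitin's His6 tag can impede one substrate and leave another untouched, so the adaptor cannot vouch for the clock protein.

**How is the retest arranged?** Follow both proteins over time with equal concentrations of tagged or untagged ubiquitin, changing nothing else, and probe with substrate antibodies.

**What would change the verdict?** Improvement in the clock protein alone would expose bias, and the untagged rates should decide. Rescue is uncertain, because this effect is only sparsely documented.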